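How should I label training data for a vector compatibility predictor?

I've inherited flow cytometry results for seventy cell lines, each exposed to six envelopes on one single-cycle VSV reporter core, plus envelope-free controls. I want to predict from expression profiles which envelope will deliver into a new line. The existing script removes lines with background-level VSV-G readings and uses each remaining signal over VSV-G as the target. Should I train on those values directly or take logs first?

Go back to the raw fractions, because taking logs repairs neither step. VSV-G has entry requirements of its own. The filter can remove exactly the lines where another envelope is the best choice, and the denominator teaches your model that poor VSV-G entry means good delivery by everything else.

Change the inclusion rule to "any of the six reproducibly exceeds this line's envelope-free background". One working envelope shows that the shared core can report, making that line's negatives with validated stocks useful labels too. Hold out lines with no positives as unresolved, since their block could lie after entry.

Then build six separate targets. For unsaturated wells with equal cell numbers, take m = −ln(1 − p), where p is the positive fraction, and T = (m − m_background)/stock volume. Train on log10(T_line/T_reference), using the same stock on a fixed susceptible reference. Treat nondetections as upper bounds.

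That score is an untested convention, and few VSV-G-resistant lines are well described. Inspect the rows you recover, and request antibody or knockdown confirmation wherever just one envelope worked.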